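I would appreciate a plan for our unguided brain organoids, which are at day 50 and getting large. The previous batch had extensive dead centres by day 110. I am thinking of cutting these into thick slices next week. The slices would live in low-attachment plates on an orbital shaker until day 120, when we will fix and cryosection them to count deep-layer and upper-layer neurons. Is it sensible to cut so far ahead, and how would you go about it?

Most people would start by slicing early and culturing the slices afloat, and that is the right choice here. Cutting ahead causes trouble when slices must later attach to coated glass for outgrowth, because days of floating can leave them unable to stick. Yours go directly from the shaker into fixative, so they never need to attach. You can take the benefit of better oxygen and nutrient access.

1. Choose organoids with healthy, well-organised edges. Fix a few as a baseline, and keep a few growing intact for comparison.
2. Clean the vibratome, sterilise your tools and chill sterile buffered saline. The slices must stay uncontaminated for about two months.
3. Embed the organoids in 3% low-melt agarose that has cooled to about 37°C, and let the blocks set.
4. Section in the ice-cold saline. About 500 µm is a common thickness for long-term suspension culture, since it preserves tissue architecture while opening up the interior.
5. Gently free the slices from the agarose, and move those with intact cortical regions into warm medium with a wide-bore pipette.
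6. Let them recover in the incubator in low-attachment plates, then resume shaking. Feed on your normal schedule, and keep the wells uncrowded to limit fusion.
7. Inspect them weekly. Slices thicken as they grow, so cut them again if they become bulky, typically after about a month.
8. Fix a spare slice and an intact organoid midway, and compare cell death with a TUNEL stain. This tells you whether slicing is helping your line enough.
9. At day 120, fix in 4% paraformaldehyde, cryoprotect in 30% sucrose, freeze and section. Stain for your layer markers, such as CTIP2 and SATB2.

Count comparable regions away from the cut faces, and treat slices from one organoid as subsamples of that organoid. You can go ahead next week as planned.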